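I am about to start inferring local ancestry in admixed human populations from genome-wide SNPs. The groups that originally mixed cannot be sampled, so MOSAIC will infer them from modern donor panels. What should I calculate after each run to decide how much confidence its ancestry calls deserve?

Calculate expected accuracy and Rst, and base your judgment on that pair. It is tempting to rely on how far apart the inferred sources are, but across real human fits their Fst says next to nothing about expected accuracy. Rst, the contrast in how the panels relate to the two sources, has a modest association with it.

1. Rebuild partial sources, a and b, by giving each segment to its most probable ancestry. Leave out runs where one ancestry is nearly absent, as their Fst estimates break down.
2. Estimate Fst (F) between the sources and from each to every panel p. Use Weir–Cockerham with site-specific counts, summing numerators and denominators before dividing.
3. Obtain Rst by averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across panels.
4. From haploid probabilities X at G positions, compute E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaged across ancestries. This follows true accuracy but runs high.

No threshold for Rst has been established. Where it is comparatively low, see whether a single panel is nearest to both sources and consider a model with fewer sources, however impressive the source Fst looks.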